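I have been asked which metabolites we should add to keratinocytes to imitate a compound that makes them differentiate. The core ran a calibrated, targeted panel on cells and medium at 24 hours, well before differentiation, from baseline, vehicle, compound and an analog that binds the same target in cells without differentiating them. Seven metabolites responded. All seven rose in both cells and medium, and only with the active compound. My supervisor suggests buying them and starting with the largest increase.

Is there anything that ordering by increase would lose? It goes wrong when a metabolite falls inside cells, perhaps through export, and is so diluted outside that peak picking misses it. It also wastes effort when the biggest changes are drug responses unrelated to the phenotype, which a related inactive compound would share. With a list like that, I would keep both directions, integrate the raw medium traces and rank by specificity.

Here, though, every responder went up in both compartments with the active compound alone. There is no decrease to rescue and no shared response to demote. The analog reaches its target, so I can trust that contrast. Size is a reasonable way to order seven equally specific candidates, and I will do as suggested.

I will buy the exact molecules and run a dose series of each beside vehicle and the compound, scoring differentiation and viability. Any hit gets checked against its structural neighbors and breakdown products. If none works, I should remember that the panel covers only part of the metabolome.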